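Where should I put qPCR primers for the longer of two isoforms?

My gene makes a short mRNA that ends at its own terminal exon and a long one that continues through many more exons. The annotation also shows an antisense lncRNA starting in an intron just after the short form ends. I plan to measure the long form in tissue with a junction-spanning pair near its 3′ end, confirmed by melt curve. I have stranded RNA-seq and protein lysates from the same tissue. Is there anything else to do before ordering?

Open the RNA-seq first. Locate the antisense promoter using open chromatin, H3K4me3 and H3K27ac tracks, then look beside it on your gene's strand. You are looking for a first exon that splices into later exons but receives no splices from earlier ones.

Mouse heart makes such an RNA at Trdn. It carries the long isoform's 3′ junctions, so both give the same amplicon and melt curve. Whether other genes do this is unknown, so check yours.

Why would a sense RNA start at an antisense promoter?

Probably because the promoter works both ways. The one in Trdn does so on a plasmid, although the heart RNA hasn't been shown to depend on the native promoter.

If you find that exon, blot for the long protein. Then try a forward primer before the promoter with a reverse primer after it, in an exon the short form lacks. Validate this pair by comparing a sample that makes the long protein with one that has the internal RNA without that protein. If deep data show no internal RNA, order your original pair.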